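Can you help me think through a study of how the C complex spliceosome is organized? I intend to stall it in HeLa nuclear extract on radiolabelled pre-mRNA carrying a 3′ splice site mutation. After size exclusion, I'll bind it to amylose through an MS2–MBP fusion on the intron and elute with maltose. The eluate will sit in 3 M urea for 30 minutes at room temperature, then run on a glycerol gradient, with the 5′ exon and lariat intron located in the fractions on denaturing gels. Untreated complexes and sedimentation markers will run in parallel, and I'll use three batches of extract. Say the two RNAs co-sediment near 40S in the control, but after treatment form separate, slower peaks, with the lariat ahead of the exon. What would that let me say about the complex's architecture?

After the first step of splicing, the 5′ exon and lariat intermediate are no longer covalently joined, so their co-sedimentation near 40S shows that the spliceosome holds them together. Separate peaks after urea mean that this connection has been lost. The parallel untreated sample makes handling or the gradient itself an unlikely cause, and your denaturing gels will show whether degradation has shortened either RNA.

The main alternative to two subcomplexes is that urea has simply stripped both RNAs. The order of the peaks cannot settle that, because the larger lariat would run ahead of the exon even if both were naked. Complete stripping would, however, require nearly every stable RNA–protein contact to fail. At room temperature, 3 M urea is a moderate treatment that removes many peripheral proteins but generally spares robust assemblies such as Sm cores, and the lariat is also base-paired with U2 and U6 snRNAs. Partial disassembly is much more likely. Your markers help here, since naked RNAs of a few hundred nucleotides should sediment at roughly 10S or less, and a lariat well beyond that must be carrying something. The short exon is harder to judge because a small particle and free RNA both stay near the top. Running deproteinised RNA from the same eluate would resolve that.

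You could conclude that the two intermediates are held together by urea-sensitive, noncovalent interactions and can be separated without cutting either RNA. The likeliest picture is a lariat that keeps a substantial ribonucleoprotein core while the exon leaves with fewer partners, with the peak positions relative to free RNA establishing how much each retains. That is consistent with an exon held partly by short contacts with U5 snRNA and surrounding proteins. It would not show that the pieces exist as independent modules in the intact spliceosome, or identify their components, which needs protein and snRNA analysis of the peaks.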